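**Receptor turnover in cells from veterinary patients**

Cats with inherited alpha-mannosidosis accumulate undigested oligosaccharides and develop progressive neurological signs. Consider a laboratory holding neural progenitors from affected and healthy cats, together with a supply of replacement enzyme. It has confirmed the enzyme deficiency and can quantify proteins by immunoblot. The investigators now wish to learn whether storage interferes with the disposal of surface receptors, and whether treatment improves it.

The usual first choice is an EGFR time course in the easily grown progenitors. A normal result, however, leaves two possibilities open. The defect may appear only in neurons, and it may affect only certain cargoes. Either would also hide a response to enzyme.

A sound design therefore compares two differently internalized receptors in healthy, affected and enzyme-treated neurons. EGFR can be paired with the raft-associated coxsackievirus and adenovirus receptor (CAR). Their respective ligands, EGF and recombinant canine adenovirus type 2 fiber knob, are bound in separate wells at 200 ng/mL for 15 minutes at 4°C. Ligand-free medium at 37°C starts uptake. Initial sampling spans 24 hours for EGFR and 2 hours for CAR. Percent remaining is the receptor/actin ratio divided by its baseline value, multiplied by 100.

Retention of just one receptor indicates a cargo-selective endolysosomal defect, and rescue is judged on that receptor. This pattern rests on limited human evidence, so antibodies, ligand responses and timing must first be validated in healthy feline neurons.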